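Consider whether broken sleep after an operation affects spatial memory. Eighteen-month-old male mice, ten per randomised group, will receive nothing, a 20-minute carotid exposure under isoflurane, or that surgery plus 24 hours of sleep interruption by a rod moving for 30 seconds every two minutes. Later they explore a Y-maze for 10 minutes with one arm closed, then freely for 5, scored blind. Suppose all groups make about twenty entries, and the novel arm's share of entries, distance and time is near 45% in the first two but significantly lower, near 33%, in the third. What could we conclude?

I'll start with the size of the effect. Chance is one third, so twenty entries give about nine novel-arm visits at 45% and about seven at 33%. That gap is modest, but it represents the whole preference. Novelty fades within minutes, yet the controls show that it survives a five-minute average.

Could the rod leave sleep intact? It moves thirty times an hour, leaving 90-second gaps, while mouse sleep bouts often last a few minutes. Mice can nap between passes, but longer bouts will be cut, so I expect real fragmentation.

Could the mice simply be too tired or sore to explore? That would need to reduce their sampling of the arms, yet all groups make about four entries a minute, and the shares of distance and time agree. Gross inactivity is therefore a poor explanation, although poorer attention or stress could contribute to the deficit.

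I would conclude that adding this sleep interruption to surgery impairs spatial novelty recognition in aged male mice at the time tested, most plausibly through poorer short-term spatial memory, while surgery alone has no detectable effect. Without a group receiving only sleep interruption, I can't say whether surgery is necessary or increases vulnerability, and one test doesn't establish a lasting deficit.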